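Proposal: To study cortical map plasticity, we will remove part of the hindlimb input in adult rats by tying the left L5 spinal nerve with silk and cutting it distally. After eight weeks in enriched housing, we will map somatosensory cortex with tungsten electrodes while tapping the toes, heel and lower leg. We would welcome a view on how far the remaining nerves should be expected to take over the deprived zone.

Review: The design treats a lesion made on the first day as a description of the wiring two months later. Severed peripheral axons keep growing, and given time they may restore the connection. Any function they bring back is then credited to the pathways left intact.

Here, a cortical site that answers a heel tap would be scored as captured by neighboring nerves, although it might be receiving L5 input again. I would expect responsive sites, but their area could overstate takeover, and the map alone cannot say by how much.

In rats, L5 axons can leave the stump just proximal to the suture and rejoin the sciatic nerve. They conduct from it by two weeks and reach the paw by three to four. The bridge starts out translucent and is easily overlooked, and the knot stays intact.

Please add a terminal step. Make your map, inspect the ventral side of the ligature under a dissecting microscope, then free the stump and cut it, with all regrowth, at the original injury. Map the same sites again. Keep both maps, since re-cutting also silences most spontaneous L5 firing and could shift central excitability. Finally, confirm that sciatic stimulation no longer activates the L5 dorsal root, and attribute to spared nerves only the responses that survive this verified cut.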